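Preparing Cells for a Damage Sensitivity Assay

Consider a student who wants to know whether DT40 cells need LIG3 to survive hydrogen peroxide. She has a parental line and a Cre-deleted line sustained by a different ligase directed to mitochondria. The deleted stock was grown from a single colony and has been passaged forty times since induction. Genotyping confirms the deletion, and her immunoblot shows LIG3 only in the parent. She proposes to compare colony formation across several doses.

She can proceed, normalizing each line's colony counts to its untreated control. Blots mislead shortly after induction, when ligation fails by days 2 to 3 but the band lingers. Depletion is then timed by plasmid joining in whole-cell extracts, largely a LIG3 readout despite the roles of LIG1 and LIG4 in cellular repair. Reports of this lag are mixed, so anyone using new inductions should compare activity and blots themselves. After forty passages, however, no inherited LIG3 remains, and genotype and blot are sufficient evidence of its absence.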